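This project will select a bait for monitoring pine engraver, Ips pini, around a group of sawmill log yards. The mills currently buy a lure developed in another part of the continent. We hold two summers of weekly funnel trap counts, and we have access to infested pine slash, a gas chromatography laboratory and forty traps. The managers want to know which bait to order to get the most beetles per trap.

Reordering the current product would assume that our beetles use the same signal as the population behind it. Bark beetle pheromones vary geographically, and counts from a single bait cannot reveal how much it misses.

We will therefore begin by analyzing volatiles from local males, the pheromone-producing sex in this species, as they bore into pine. The main candidate will copy that profile, even if this excludes a standard ingredient. We will compare it with the current lure and with versions that add or remove each disputed component. Any host odors will be identical across treatments.

Baits will be randomized within ten complete blocks, with traps at least 15 m apart. Catches will be totaled per trap by species and sex, with predators tallied separately. A lost sample will remove that date from its entire block.

We will fit the Poisson mixed model count ~ lure + (1 | block), check overdispersion, and follow a likelihood ratio test with Tukey-adjusted contrasts. The gain for this population is unknown, so we will confirm the leading bait in a second season.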